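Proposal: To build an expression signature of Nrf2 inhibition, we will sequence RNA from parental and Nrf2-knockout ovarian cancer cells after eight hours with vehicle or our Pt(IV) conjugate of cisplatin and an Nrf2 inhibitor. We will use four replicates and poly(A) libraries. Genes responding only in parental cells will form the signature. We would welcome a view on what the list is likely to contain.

Review: This design subtracts one line's response from another's, although the lines may differ in their ability to turn a precursor into a drug. Subtraction cancels unwanted effects only at equal active exposure. If one line converts less, every action of the compound can survive the subtraction and be labelled specific.

The conjugate comes apart on reduction, and Nrf2 sustains the cell's reducing supply, partly through cystine import. Should the knockout release less cisplatin, expect DNA-damage genes alongside true Nrf2 targets. Your signature would then partly measure platinum exposure. Published findings conflict, so regard this as an alternative to exclude.

Failure to respond in the knockout is not enough to assign a gene to the inhibitor, even if its baseline is shifted and it has room to move. Please include free cisplatin, free ligand and their mixture, at matched doses in both genotypes. A gene that responds to cisplatin in the knockout, but not to the conjugate, points towards poor uptake or activation.

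Glutathione content cannot certify equal activation or demonstrate a deficit, because cells can reduce Pt(IV) using protein cysteines. Set aside sister dishes for total platinum and for LC-MS of intact conjugate and released ligand, at eight hours and on either side of it. Use the subtraction only if the genotypes agree on both uptake and release.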